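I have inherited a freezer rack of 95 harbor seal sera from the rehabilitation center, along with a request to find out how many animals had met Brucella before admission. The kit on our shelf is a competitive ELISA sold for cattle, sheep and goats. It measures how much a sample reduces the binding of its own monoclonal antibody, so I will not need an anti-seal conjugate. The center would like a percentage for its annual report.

The usual move is to copy the livestock dilution, but that assumes unexposed seal serum interferes no more than cattle serum does. Any nonspecific blocking would count as antibody and inflate my percentage. Dolphin sera have this problem in the INgezim blocking kit at 1:5 and 1:10. There, 1:20 is the provisional remedy, while 1:40 starts losing infected animals.

I cannot simply borrow 1:20 either, since both my species and my kit differ. I need sera from culture-confirmed seals, plus dozens from captive seals with no wild contact, no suggestive history and previous negative tests. Our rescued animals cannot serve as negatives because their exposure is unknown.

I will test both groups in duplicate at 1:5, 1:10, 1:20 and 1:40, then plot percent inhibition, which is 100 × (1 − sample absorbance / negative control absorbance). Using this kit's cut-off, I will discard dilutions that produce false positives and take whichever remaining one detects the most infected seals. I will seek independent sera to check it, and report sensitivity and specificity with confidence intervals.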